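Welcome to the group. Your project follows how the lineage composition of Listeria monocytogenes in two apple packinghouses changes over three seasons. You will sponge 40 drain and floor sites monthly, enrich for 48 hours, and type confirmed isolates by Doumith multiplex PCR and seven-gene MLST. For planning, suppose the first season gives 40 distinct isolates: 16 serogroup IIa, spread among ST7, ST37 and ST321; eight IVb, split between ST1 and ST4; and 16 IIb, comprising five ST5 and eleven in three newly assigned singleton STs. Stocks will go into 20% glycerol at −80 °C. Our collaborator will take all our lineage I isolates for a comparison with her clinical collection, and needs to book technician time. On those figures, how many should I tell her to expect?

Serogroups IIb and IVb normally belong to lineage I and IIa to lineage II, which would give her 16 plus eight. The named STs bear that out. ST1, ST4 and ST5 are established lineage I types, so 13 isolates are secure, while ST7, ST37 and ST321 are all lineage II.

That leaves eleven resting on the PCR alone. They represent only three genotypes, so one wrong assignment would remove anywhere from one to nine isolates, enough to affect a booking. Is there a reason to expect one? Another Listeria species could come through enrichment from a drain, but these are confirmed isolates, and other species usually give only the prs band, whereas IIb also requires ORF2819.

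Within the species, though, that band identifies lineage I only if the other lineages never carry it. For ST5 I needn't rely on that, because the sequence type gives its ancestry independently. A singleton differs from every known ST at two or more of the seven loci, so it has no close relative to vouch for it. It could be a new branch of lineage I or something much more distant, and the allele numbers won't tell me which.

Reasoning shows only that these eleven are unverified. That the gap matters is suggested by a small body of experimental evidence and could not be worked out from your figures: some lineage III strains carry ORF2819 and type as IIb, and that lineage can be common in apple packinghouses, often under new STs. This doesn't prove that yours belong to it, and repeating the PCR would just give the same band.

You will already have the sequences needed to check. Concatenate the seven loci for each new ST and place them in a tree with references from all four lineages, sequencing a genome if a placement is unclear.

Tell her to book for 13, the ST1, ST4 and ST5 isolates. Up to eleven more may follow, but only those that cluster with lineage I.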